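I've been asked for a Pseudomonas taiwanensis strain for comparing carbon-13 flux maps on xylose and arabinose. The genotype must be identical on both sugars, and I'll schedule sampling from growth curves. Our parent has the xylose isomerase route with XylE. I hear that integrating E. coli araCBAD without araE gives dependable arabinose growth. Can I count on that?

A culture that starts late may no longer be the strain I inoculated. Here, even one native-promoter copy of araE causes long, unpredictable arabinose lags and selects araE mutants, so my maps could compare different genotypes. Omitting it removes the long lag, as existing uptake is sufficient. Agreement across labs is incomplete, so before buying labeled sugar I'll compare two clones of each design at the labeling concentration, tracking lag and rate for up to a week. Absent a benefit from araE, I'll label the araCBAD strain.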